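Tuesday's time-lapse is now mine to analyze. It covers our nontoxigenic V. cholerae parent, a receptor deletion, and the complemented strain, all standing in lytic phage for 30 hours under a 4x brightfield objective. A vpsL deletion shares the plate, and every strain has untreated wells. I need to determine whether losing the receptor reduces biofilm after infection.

I will start with the infected vpsL wells. That strain cannot make matrix polysaccharide, so whatever it forms must not count. Lysis can leave matrix-poor strains in large aggregates that the parent lacks, and generous thresholding could therefore conceal a receptor defect.

I will set an area ceiling that rejects those objects but preserves mature parental colonies, apply it plate-wide, and integrate the retained inverted intensity. This filter is not widely validated, so held-out infected vpsL wells must read near zero. If no ceiling separates the objects, I will need matrix labeling.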